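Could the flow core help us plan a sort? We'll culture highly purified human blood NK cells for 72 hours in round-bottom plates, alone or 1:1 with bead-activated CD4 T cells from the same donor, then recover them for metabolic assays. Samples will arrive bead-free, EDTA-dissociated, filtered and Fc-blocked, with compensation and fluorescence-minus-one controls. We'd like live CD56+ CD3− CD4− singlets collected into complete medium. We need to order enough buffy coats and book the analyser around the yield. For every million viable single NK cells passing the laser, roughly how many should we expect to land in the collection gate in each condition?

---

What must a viable single NK cell do to reach this gate? It must keep CD56 and stain negative for both CD3 and CD4. Death in culture will affect the buffy coat order, especially without cytokines, but it doesn't change a fraction counted among live cells.

Could conjugates or staining artefacts remove many? I doubt it. EDTA, filtering and singlet gating deal with most conjugates. Fc block and the controls cover nonspecific binding and spillover. CD56 may dim in resting culture, but a generous gate should retain most cells.

Will the NK cells still be CD4 negative? Fresh blood NK cells nearly all are. But human NK cells can express CD4 after activation, and they can pick up membrane proteins from cells they touch. Here they spend three days pressed against activated T cells that supply IL-2 and carry abundant CD4. Both routes are plausible. Would the controls warn me? No. The CD4 would really be on single NK cells, and a fluorescence-minus-one boundary would exclude them as if they were contaminants. The lost cells could well be the most activated ones, which would bias the metabolic comparison too.

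How many would I budget for? From NK cells alone, I expect roughly 900,000 or more per million. From coculture I expect fewer, and would provisionally book around 500,000. That figure is a planning guess. I am moderately confident of the direction and quite unsure of the size.

I would therefore sort live CD56+ CD3− singlets and record CD4 without excluding on it. T cells should be much brighter for CD3, so this should bring coculture recovery closer to that of NK cells alone. Run one small 72-hour coculture to measure the yield before placing the full order.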